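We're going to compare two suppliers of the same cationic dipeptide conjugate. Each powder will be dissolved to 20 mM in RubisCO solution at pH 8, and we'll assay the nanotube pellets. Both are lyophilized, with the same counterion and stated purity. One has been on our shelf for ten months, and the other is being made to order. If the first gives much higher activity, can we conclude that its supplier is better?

Your test lets the enzyme meet the starting material before it has finished organizing itself. Whenever free and assembled molecules act differently, such a test reflects physical history as well as chemical quality.

These monomers inhibit RubisCO, whereas their nanotubes bind it with little harm. Tubes can develop in stored powder, so your older sample may win simply by releasing less monomer. You could end up rejecting a perfectly good supplier.

Compare the powders by electron microscopy, then bring both to the same state. Assemble each without enzyme, using brief sonication and three days at room temperature. Remove residual monomer by pelleting at about 400,000 g for an hour at 4 °C and resuspending in fresh buffer. Then load equal scaffold masses with RubisCO for 16–20 hours at 4 °C, and compare those pellets.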